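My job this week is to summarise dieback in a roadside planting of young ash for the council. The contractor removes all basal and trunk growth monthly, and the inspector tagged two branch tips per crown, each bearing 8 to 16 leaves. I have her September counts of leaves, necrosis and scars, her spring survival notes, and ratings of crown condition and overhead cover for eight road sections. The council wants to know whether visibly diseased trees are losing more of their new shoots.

I should keep the shoots in one analysis and make the standard comparison between crown classes. I would split them if the damaged trees had been sampled through vigorous collar sprouts, or other shoots carrying more than 20 leaves. Growth like that can show surprisingly little necrosis or winter death, making a badly affected tree seem sound. Here the basal growth is removed, and every tag sits on a branch tip with no more than 16 leaves. I am already comparing like with like.

I will mark shoots killed by girdling below the year's growth as missing. Then I will fit binomial models with tree and road section as random effects, explaining necrosis by crown condition and cover, and death by those terms plus necrosis probability and defoliation.

If the two groups have similar leaf necrosis but the diseased trees lose more shoots, I can take that at face value, since it is the expected pattern for ordinary shoots. The council will get one mortality estimate and confidence interval per crown class.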